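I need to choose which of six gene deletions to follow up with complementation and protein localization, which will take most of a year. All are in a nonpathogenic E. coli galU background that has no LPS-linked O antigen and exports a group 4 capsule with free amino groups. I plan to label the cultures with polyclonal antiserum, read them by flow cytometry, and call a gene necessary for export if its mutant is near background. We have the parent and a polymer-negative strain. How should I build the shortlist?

Build it from cells fixed before they are washed or stained. In this background, live staining can be faint and erratic even when export works, probably because the capsule detaches. You could spend your year on a gene whose mutant merely lost more polymer in the tube.

Avoiding formaldehyde to protect the amino groups sounds prudent, but polyclonal binding can tolerate it, and reaction at those groups probably holds the capsule on. A final fixation alone will not do that job.

1. Start several independent cultures of every strain at OD600 0.05 and harvest at 0.5, roughly 2.5 × 10^8 cells/mL.
2. Gently pellet 0.8 mL. Without washing, resuspend in 10 mL of PBS containing 50 µL of formalin (37% formaldehyde stock). This gives 2 × 10^7 cells/mL in 0.5% formalin. Exclude Tris, glycine and BSA.
3. Rotate overnight at room temperature, then wash away the fixative.
4. Incubate with antiserum for one hour at 4°C, using whichever dilution between 1:500 and 1:10,000 best distinguishes the parent from the negative strain.
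5. Wash in PBS with 1% BSA and label with fluorescent secondary for one hour on ice.
6. Wash, treat with 4% formalin in PBS for 20 minutes on ice, and acquire.
7. Calculate stained mean minus secondary-only mean for each culture. Shortlist mutants that repeatedly resemble the negative strain while the parent is clearly positive.

Before screening, test the parent and negative strain both live and fixed, with immune and preimmune serum. Experience is limited to one polymer, so confirm that fixation improves strength and reproducibility without raising the controls. Reduce its duration if it costs signal. There is no general factor for correcting live readings.

Finally, verify that fixed cells exclude an antibody to a periplasmic protein. An export mutant may hold polymer in its periplasm, and leaky cells could make it look normal.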